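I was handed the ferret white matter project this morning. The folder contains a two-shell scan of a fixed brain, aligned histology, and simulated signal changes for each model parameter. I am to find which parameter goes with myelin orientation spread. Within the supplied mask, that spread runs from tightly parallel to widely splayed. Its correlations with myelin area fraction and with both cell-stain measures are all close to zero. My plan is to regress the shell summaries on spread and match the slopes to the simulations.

Could my slope be carrying something else? It would if the splayed voxels were also short of myelin. The density effect would then nudge the spherical mean, I could mistake splaying for axons giving way to extra-axonal space, and I would need all the stains in one regression. But spread is uncorrelated with the other metrics in this mask, so adding them would barely move its coefficient. I will keep my plan, fit each shell's mean and anisotropy against spread alone, and see which simulated pattern matches.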